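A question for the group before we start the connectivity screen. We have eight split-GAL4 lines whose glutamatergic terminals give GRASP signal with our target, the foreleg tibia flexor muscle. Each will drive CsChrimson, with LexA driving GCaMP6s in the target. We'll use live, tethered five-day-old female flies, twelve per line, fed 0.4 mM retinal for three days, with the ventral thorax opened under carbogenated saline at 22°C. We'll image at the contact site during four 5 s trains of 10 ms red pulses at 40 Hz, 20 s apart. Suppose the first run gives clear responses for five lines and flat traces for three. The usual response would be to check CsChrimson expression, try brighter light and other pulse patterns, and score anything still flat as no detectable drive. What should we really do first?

A flat calcium trace can conceal a real connection if the transmitter inhibits, and glutamate often does inhibit central fly neurons through chloride channels. That would make brighter light pointless. This target, however, is skeletal muscle, where glutamate is the ordinary excitatory transmitter, so there is little reason to begin by searching for hidden inhibition.

The five responding lines are the natural positive controls. They share the retinal feeding, saline, temperature, reporter and stimulus with the other three, which argues against a general failure of the preparation. Red light leaking into the detector should appear in all eight lines. Dissection could sever a leg nerve occasionally, but would hardly do so in all twelve flies of three particular genotypes. Nor is the indicator likely to be too slow, since 200 pulses over five seconds suit GCaMP6s well.

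What the responders cannot vouch for is the driver and the neuron it labels. Split-GAL4 lines vary widely in strength, and tibia flexor motor neurons range from small, excitable slow units that produce weak responses to large fast units that are harder to recruit. A light dose sufficient for one line may therefore fail in another, which is exactly what checking expression and varying the stimulus addresses. The imaging site also moves with the line, so the flat traces could come from fibers that report poorly. That is only a possibility, but it is cheap to check in the same flies. Finally, GRASP can mark close apposition without effective transmission, so some persistent negatives would be no contradiction.

The usual response is very likely the right one. Check CsChrimson expression in the three lines first, then try brighter light and other pulse patterns. End those recordings with high potassium saline to confirm that the imaged fibers can give a signal, and score lines that express well but remain flat over responsive fibers as no detectable drive.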